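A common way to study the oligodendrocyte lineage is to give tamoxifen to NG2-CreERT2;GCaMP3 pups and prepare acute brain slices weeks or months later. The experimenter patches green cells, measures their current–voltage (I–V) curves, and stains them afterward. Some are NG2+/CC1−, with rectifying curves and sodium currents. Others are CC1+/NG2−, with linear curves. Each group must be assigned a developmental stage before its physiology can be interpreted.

The first group consists of precursors. Call the second "differentiating (putatively premyelinating) oligodendrocytes," and state that they were selected by live fluorescence.

Calling them mature goes beyond the data, because cells acquire CC1 and a linear curve before they make myelin. Moreover, native GCaMP3 fluorescence fades with maturation, so the experimenter tends to pass over myelinating cells. Even three months after induction, a visible cell with this profile most likely lacks myelin basic protein (MBP).

To establish the stage directly, fill the cell with biocytin and stain for MBP, using 1% Triton and four nights in primary antibody. Examine confocal sections about 0.3 µm apart, since projections superimpose unrelated myelin on the branches. Processes continuous with MBP+ sheaths identify a myelinating cell. Ramified, MBP-negative branches indicate a premyelinating cell, provided that neighboring myelin stains at the same depth.

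The evidence for fading is qualitative and limited to this reporter system. Check it by staining fixed sections with anti-GFP. Myelinating cells that appear only after amplification support a bias in selection.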